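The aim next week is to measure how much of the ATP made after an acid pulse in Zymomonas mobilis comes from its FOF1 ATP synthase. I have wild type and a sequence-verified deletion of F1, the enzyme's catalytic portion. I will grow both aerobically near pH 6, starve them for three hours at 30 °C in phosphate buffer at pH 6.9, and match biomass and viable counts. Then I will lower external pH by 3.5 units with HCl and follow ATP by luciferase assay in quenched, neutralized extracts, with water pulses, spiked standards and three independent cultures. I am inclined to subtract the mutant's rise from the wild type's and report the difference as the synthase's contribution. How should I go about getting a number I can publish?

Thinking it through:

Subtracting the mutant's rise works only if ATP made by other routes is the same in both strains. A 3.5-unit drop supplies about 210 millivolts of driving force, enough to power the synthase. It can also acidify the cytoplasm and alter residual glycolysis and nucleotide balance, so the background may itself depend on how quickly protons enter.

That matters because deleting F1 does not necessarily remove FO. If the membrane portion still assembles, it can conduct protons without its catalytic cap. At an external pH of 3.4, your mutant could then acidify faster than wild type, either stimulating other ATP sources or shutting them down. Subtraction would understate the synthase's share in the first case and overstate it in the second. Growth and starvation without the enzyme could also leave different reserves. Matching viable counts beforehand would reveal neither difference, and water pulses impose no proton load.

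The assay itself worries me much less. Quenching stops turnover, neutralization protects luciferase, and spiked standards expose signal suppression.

What is missing is evidence that the starved mutant can make ATP at all. A flat trace would look identical whether it lacked only the synthase or had lost its other routes as well. Glucose tests this, because fermenting it yields ATP by substrate-level phosphorylation. Deleting FO would also give you a comparison without the suspect channel.

How these strains actually behave is a matter of observation, beyond what I can deduce, and the observations are few. Starved F1 deletions can respond poorly to glucose, while FO deletions can respond normally and still gain some ATP after acid.

I would add an FO deletion and split every starved culture into acid, water and 5 mM glucose pulses, measuring absolute ATP per biomass. Subtract a mutant's water-corrected acid rise only if its glucose response matches wild type, and present the difference as a provisional estimate. If neither mutant qualifies, report the rise as consistent with synthase activity without assigning a share. I trust this check, but cannot promise that it will leave you a number.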